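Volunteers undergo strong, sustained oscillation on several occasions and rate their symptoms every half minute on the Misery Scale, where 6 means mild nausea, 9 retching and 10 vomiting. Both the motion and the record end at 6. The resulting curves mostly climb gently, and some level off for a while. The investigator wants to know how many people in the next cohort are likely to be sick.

Ratings rank symptoms, so the distance from 6 to 9 implies no duration. Escalation can take under 30 seconds, even following a plateau. Records ending at 6 omit that jump, so their gentleness cannot demonstrate a margin.

Expected cases therefore equal participants times a substantial risk: roughly N/4 retching or vomiting among N people tested repeatedly. Arrange consent and cleaning accordingly, or stop at the first rating of 5 or higher, an untested precaution. The fraction is uncertain and may vary with setting, so check it by recording beyond the stop.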